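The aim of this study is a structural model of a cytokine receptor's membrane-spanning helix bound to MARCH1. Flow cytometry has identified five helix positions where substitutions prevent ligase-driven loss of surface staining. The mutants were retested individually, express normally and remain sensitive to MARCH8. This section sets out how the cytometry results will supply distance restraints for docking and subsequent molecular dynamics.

Common practice turns each resistant position into a contact restraint, but substitutions can obstruct a ligase that needs none of those native side chains. Docking would then build a fictitious interface.

We will first convert the whole hydrophobic segment to valines, preserving length, boundary anchors, juxtamembrane regions and tail lysines, and verify surface expression. If MARCH1 downregulates this construct normally, we will discard restraints on the replaced residues. If it escapes MARCH1 while responding to MARCH8, we will dock using positions supported by adding native residues back, labeling all contacts as hypothetical.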